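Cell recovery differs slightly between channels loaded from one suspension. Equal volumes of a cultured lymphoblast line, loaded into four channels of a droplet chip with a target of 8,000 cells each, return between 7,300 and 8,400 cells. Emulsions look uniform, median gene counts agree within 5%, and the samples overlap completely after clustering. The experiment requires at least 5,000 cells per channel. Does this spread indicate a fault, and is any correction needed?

No, this spread is normal, and no correction is needed. Your channels recovered between about 9% below and 5% above target, and even the lowest exceeds your requirement by 2,300 cells.

The target is only an estimate, and small differences in pipetting, cell settling, capture and cell calling readily produce this much variation. A clog or wetting failure would usually give an abnormal emulsion or a much larger loss. Your uniform emulsions, matching gene counts and overlapping clusters all indicate a good run.

You can carry on with the usual analysis:

- Run quality filtering and doublet detection on each channel. Expect roughly 6% doublets on a standard 10x chip at this loading, or about half that with GEM-X. Even losing 15% overall would leave about 6,200 cells in your smallest channel.
- Merge the channels with ordinary library size normalisation, keeping the channel label in the metadata. There is no reason to downsample cells or apply batch integration.
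- Treat the channels as technical replicates, since they came from one suspension.

Keep the same loading target next time, as it gives you a comfortable margin. Lymphoblasts clump and settle, so gently remix the suspension just before taking each aliquot.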